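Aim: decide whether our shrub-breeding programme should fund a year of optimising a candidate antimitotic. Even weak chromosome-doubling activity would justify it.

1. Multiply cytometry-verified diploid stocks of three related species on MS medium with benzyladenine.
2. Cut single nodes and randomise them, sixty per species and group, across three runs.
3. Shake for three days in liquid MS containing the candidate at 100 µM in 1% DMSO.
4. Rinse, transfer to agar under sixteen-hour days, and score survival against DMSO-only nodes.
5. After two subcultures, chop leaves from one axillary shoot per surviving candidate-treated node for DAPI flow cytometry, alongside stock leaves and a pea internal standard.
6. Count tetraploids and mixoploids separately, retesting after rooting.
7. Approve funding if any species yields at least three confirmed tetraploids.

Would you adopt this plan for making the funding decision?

The funding rule credits every confirmed tetraploid to the candidate, so it matters what else could produce one. Misreading the cytometry is one possibility, because diploid nuclei in G2 or after endoreduplication have the same DNA content as tetraploid nuclei in G1. However, stock leaves reveal the normal peak pattern, the pea standard controls for staining drift, and retesting after rooting should expose unstable chimeras. DAPI's preference for AT-rich DNA cancels when each species is compared with itself.

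A single dose could miss activity, as could sampling one shoot per node. Still, three days at 100 µM in three species is a reasonable first screen, and the survival comparison will reveal excessive toxicity. Taking one shoot also prevents a single doubling event from being counted repeatedly.

The harder problem is that treated shoots differ from the stocks in more than exposure to the candidate. They have also been cut, shaken in DMSO for three days and regrown through further subcultures. Culture with benzyladenine can occasionally yield polyploids, particularly if adventitious shoots from wound callus are mistaken for axillary ones, and a diploid leaf reading cannot exclude small polyploid sectors elsewhere in a stock. True axillary shoots are usually stable, so this background may be low. Yet three in sixty is only five percent, any of three species can trigger approval, and weak activity is precisely what background doubling would resemble. Retesting cannot help, since a spontaneous tetraploid is still a tetraploid. The DMSO-only nodes share the relevant history, but are scored only for survival.

The plan should be adopted with two changes. First, carry the DMSO-only nodes through identical subculture, cytometry and retesting. Second, fund on a convincing excess of doubling over those controls, in place of the fixed count. It is uncertain whether these species double spontaneously at an appreciable rate, but fairly certain that leaving it unmeasured risks spending a year on an inactive compound.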